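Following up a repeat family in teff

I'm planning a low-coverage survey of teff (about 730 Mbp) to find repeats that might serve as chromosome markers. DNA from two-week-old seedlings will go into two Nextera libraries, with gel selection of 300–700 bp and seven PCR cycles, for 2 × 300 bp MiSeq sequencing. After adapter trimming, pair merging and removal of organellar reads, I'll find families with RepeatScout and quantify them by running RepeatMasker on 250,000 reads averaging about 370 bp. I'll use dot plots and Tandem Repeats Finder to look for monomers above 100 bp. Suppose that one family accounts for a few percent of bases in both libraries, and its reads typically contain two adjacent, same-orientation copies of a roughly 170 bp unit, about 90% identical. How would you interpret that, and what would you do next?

My first question is whether library preparation could manufacture this structure. Tagmentation has no ligation step to concatenate free fragments, and seven PCR cycles offer little opportunity for chimeras. An artefact would have to join the same unit head to tail, repeatedly, in both libraries. I would also expect freshly duplicated copies to be nearly identical, whereas 10% divergence is well above the error in good merged reads and typical of satellite monomers. Pair merging could misalign by one unit and alter a read's length, but that requires the repeat to be there already.

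I am less sure of the exact abundance. Both libraries share Tn5 preferences, PCR bias, size selection and merging, so their agreement does not cancel those errors when I compare this family with the rest of the genome. A twofold error seems plausible, but it would take something nearer a hundredfold to make this a minor repeat. My sample is about 93 Mbp, or 0.13-fold coverage, and a 3% share would imply roughly 22 Mbp, or 130,000 monomers.

I would therefore read this as a real, abundant tandem satellite. Two copies per read is just what long arrays of a 170 bp unit should give in 370 bp reads. The unit length makes a centromeric location plausible, although it does not establish one.

Next I would build a monomer consensus, look for subfamilies, check it against rDNA and transposon sequences, and recount it in unmerged reads. I would confirm long arrays with existing long reads or a Southern blot, expecting a ladder in 170 bp steps after partial digestion with an enzyme that cuts once per unit. Then I would run FISH on root-tip spreads. Signals on all 40 chromosomes would give me a general landmark, perhaps centromeric, while signals on a subset could help distinguish chromosomes or the two subgenomes.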